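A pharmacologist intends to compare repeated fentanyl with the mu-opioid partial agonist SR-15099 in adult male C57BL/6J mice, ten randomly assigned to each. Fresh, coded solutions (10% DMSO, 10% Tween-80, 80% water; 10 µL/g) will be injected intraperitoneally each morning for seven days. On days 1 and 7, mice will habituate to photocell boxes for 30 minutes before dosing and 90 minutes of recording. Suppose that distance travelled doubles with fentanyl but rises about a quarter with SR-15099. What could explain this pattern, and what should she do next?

A larger response to the same dose on day 7 than on day 1 is the usual sign of locomotor sensitization. Repeated mu-receptor activation disinhibits midbrain dopamine neurons and produces lasting changes in their circuits, and C57BL/6J mice show this readily. A partial agonist could plausibly drive less of that adaptation.

A week of handling and injections of DMSO and Tween-80 could also change activity, through stress, abdominal irritation or familiarity with the boxes. However, both groups receive the same vehicle, volume and handling, and habituation before dosing removes much of the novelty response. To create the contrast, these influences would have to act far more strongly with one drug than the other, which is unlikely at this size. They could account for some or all of a 25% rise, so that smaller change cannot yet be called sensitization.

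Dose and exposure matter more for interpretation. Fentanyl acts quickly and briefly, whereas SR-15099 may have a different time course that a 90-minute total captures only partly. If SR-15099 barely stimulates on day 1, it may simply be a weaker effective dose, and if it already stimulates near maximally, there is little room for an increase. Absolute day 1 distances and activity in five-minute bins will help show whether either applies.

The likeliest reading is that fentanyl produces more locomotor sensitization than SR-15099 at these doses, consistent with the latter's lower efficacy, although not proving that mechanism. She should test the drug-by-day interaction, then repeat with several doses, including a pair matched for acute effect, and a vehicle group to size the background change. Challenging all groups with the same fentanyl dose after a drug-free week or so would show whether the difference is a lasting change in sensitivity. Reduced abuse liability would need separate evidence, such as self-administration.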